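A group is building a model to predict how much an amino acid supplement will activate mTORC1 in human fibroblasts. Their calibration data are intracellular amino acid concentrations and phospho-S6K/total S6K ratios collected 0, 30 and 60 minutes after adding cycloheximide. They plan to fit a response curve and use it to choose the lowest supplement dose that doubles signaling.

Question 1: Why might the chosen dose fall short?

Answer: The curve assigns all activation to amino acids. Yet cycloheximide also cuts off the supply of NPRL2, a short-lived member of the inhibitory GATOR1 complex. Any signal caused by its loss would make amino acids look more potent than they are.

Question 2: Is the 30-minute sample early enough to trust?

Answer: They cannot assume so. The fraction remaining is 2^(−time/half-life), so a 15-minute half-life leaves only a quarter. That half-life applies to tagged, overexpressed protein, and the effect on signaling is uncertain, so it provides no correction factor. They can check their fibroblasts by measuring native NPRL2 at 0, 5, 10, 15 and 30 minutes.

Question 3: Which data should determine the dose?

Answer: They should recalibrate by direct addition, without translation inhibitors. They can starve cells of amino acids for 50 minutes, add graded doses for 10 minutes at constant serum and glucose, and fit phospho-T389/total S6K against dose, including a mock addition. They should then confirm the selected dose in their intended culture conditions.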